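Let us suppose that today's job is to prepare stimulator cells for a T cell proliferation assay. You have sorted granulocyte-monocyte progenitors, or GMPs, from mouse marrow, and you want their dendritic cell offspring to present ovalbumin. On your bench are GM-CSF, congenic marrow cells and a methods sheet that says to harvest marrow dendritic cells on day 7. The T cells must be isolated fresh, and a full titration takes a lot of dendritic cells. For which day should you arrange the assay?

Different progenitors make dendritic cells on different schedules, even in the same medium. Monocyte-dendritic cell progenitors, or MDPs, reach peak output by about day 7, and theirs are the cells your methods sheet mainly captures. GMPs reach it after the second week. You might expect a committed progenitor to finish quickly, but these appear to travel through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors. Giving them an extra weekend will not do, and neither will seeding twice as many. You need to plan for three weeks.

Here is how you do it. First, put 500–1,000 GMPs and 50,000 congenically marked filler cells in each well of a 48- or 24-well plate with GM-CSF. Second, replace half the medium with fresh GM-CSF medium every three to four days. When you see few dendritic cells after a week, carry on.

Third, find your peak in a practice run, using replicate wells on days 7, 14, 17 and 21. Calculate live cells times donor fraction times the dendritic cell fraction among donor cells. Choose the day on that product, since a shrinking culture can show a rising percentage. If you get only one attempt, arrange your T cells for days 16–21.

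Fourth, lift the floating and loosely attached cells by gentle pipetting alone, so that the adherent macrophages stay behind. Fifth, sort live, donor-marked, CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.

Finally, stain a sample for CD32b, having checked that your CD16/32 blocking antibody does not hide it. Most of your dendritic cells should be positive. That does not prove their origin, because MDP-derived cells also express it by day 21, so keep the congenic marker.

Remember that this calendar comes from one laboratory using GM-CSF-conditioned medium, which is why the practice run matters. Do not assume it applies to human cells, FLT3 ligand cultures or cultures with added IL-4.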